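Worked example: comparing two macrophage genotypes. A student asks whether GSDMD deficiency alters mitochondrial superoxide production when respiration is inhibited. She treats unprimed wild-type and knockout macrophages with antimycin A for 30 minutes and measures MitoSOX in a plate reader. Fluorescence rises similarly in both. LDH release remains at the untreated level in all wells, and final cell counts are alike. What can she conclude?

A hasty verdict that cell loss has hidden a difference would misread this experiment. That danger arises when inflammasome activation ruptures wild-type cells while knockouts persist. Since well fluorescence is roughly cell number multiplied by signal per cell, the wild type then reads too low. Such experiments call for parallel wells with 5 mM glycine, which suppresses rupture but preserves GSDMD pores, and confirmation that LDH release has been equalized.

Here, LDH never rose and the counts match. Both readings represent the same number of cells, so glycine would add little and the ordinary analysis applies.

The student should subtract blanks, divide each treated reading by the vehicle reading for that genotype, and compare these fold changes across independent cell preparations. She should report the genotype difference with its confidence interval and, as usual, confirm by microscopy that staining is mitochondrial. If the interval is narrow and includes zero, she can conclude that GSDMD makes no large contribution to this response at 30 minutes. That conclusion does not extend to inflammasome activation.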